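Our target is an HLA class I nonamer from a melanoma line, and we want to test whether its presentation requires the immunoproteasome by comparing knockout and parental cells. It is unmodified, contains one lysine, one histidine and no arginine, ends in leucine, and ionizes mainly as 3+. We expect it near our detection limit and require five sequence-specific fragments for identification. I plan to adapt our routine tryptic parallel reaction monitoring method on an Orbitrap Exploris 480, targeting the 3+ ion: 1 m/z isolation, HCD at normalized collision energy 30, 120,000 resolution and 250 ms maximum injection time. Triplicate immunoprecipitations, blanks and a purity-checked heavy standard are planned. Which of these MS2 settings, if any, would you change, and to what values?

Your identification depends on five informative fragments each rising above the noise, so what matters is how many precursor ions you collect and what they break into.

On collection, a 120,000-resolution transient lasts about 256 ms, so a 250 ms fill costs almost no extra cycle time. A light and heavy pair takes roughly half a second, giving about twenty points across a ten-second peak. Lower resolution would make it harder to separate weak fragments from background, while longer fills would cost points across the peak. I would keep both values.

Could something else supply the signal? A typical heavy leucine or lysine shifts the 3+ ion by 2.3 or 2.7 m/z, well outside a window of ±0.5. Your purity check and blanks address light contamination and carryover, and five accurate fragments matching the standard in retention and ratio make an unrelated peptide unlikely. The isolation width can stay too.

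That leaves the possibility that the peptide is present but yields too few useful fragments. Energy 30 suits typical tryptic ions, in which a C-terminal arginine or lysine holds a proton and supports a strong y series. Yours carries three protons on just nine residues, with only the N-terminus, lysine and histidine to hold them. With no arginine to sequester charge, and with strong repulsion between the charges, the protons should move readily onto the backbone and promote cleavage at low energy. The instrument scales energy for m/z and charge, but knows nothing about this sequence.

I therefore expect 30 to break many of the longer b and y ions down further into immonium, internal and very short ions, which do little to establish sequence. An abundant standard could still show five fragments while the endogenous peptide fails. Near the detection limit, that could lose the parental signal or make a modest decrease in the knockout look like complete dependence.

I would change only the collision energy, lowering it from 30 to a starting value of 20. Since the optimum is unmeasured, first run the heavy standard from about 14 to 30 in steps of two, counting both singly and doubly charged fragments. Then use the energy that maximizes the fifth-strongest sequence-specific fragment for both cell lines.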